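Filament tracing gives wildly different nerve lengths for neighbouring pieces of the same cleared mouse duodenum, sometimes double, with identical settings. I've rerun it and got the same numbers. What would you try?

My best bet is that brightness or background differs between pieces, so the same threshold drops fibres in one or traces noise in the other. Rerunning only shows that the software is consistent. Overlay the traces on raw slices from your most discordant pair, then check these in order.

1. Look for missed fibres or traced background. Subtract background and set thresholds by one rule relative to each piece's noise. Staining that fades towards the centre suggests poor penetration, which needs longer incubations or opened tissue.
2. Rotate a 3D surface built from autofluorescence and look for steps where the outer muscle ends. It can peel off with the myenteric plexus, reducing nerve length in a piece that looks intact. Measure only where both myenteric and submucosal plexuses are complete, and trim away bundles entering from the mesentery.
3. Check that you're comparing equivalent tissue. Villi and plexuses differ greatly in nerve density, and stretch changes how much fits in a field. Analyse layers separately and report length per serosal area or layer volume.
4. Inspect thick bundles for parallel traces, loops and spurs. Match the seed diameter to measured fibres and prune short branches.
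5. Confirm that voxel sizes match in the imported files, since a calibration error can easily double length.

To see which number is right, hand trace three small blocks per piece, about 100 µm across, in the same layer. If those also differ twofold, the variation is in the tissue or staining, so sample more intact sites and average per mouse. If automatic tracing stays fragile, segment with ilastik and report nerve volume fraction, which is less sensitive to broken connections.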